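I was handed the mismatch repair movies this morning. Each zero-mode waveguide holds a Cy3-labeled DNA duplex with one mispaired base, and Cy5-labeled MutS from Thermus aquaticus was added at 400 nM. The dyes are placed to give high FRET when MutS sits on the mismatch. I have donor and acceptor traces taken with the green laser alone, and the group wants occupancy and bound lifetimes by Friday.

Where does the light in these traces come from? The donor signal, D, comes from the tethered DNA. The acceptor signal, A, comes from MutS on the mismatch, but also from any MutS stuck to the well, which can glow even under green excitation. Only the first kind takes energy from the donor.

That makes me wary of thresholding A/(A + D). Aluminum quenches Cy5, so real binding might read just 0.5 to 0.6. Stray light worth about 40% of the unbound donor would cross the midpoint, and I would invent some events and fuse others. I need a score that insists on the donor dropping.

First I'll correct for background and bleed-through, then look for a wandering acceptor over a flat donor. If the acceptor baselines are all flat, the midpoint cutoff will do. If they wander, subtracting a constant won't help, and I'll continue as follows.

I'll remove donor blinks and bleaching, which would otherwise score as binding. I can recognize them by the donor reaching background, below its bound level. Total intensity is a poor guide because sticking inflates it.

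Next I'll take the median of each trace's upper donor plateau as its unbound level, D0, since the wells are lit unevenly. For every frame I'll compute M = A × (D − D0)². Stuck MutS leaves the squared term near zero, while bound MutS makes both factors large.

M goes as brightness cubed, so each trace gets its own threshold, with frames above it called bound. I'll start at one eighth to one quarter of the bound level, where a half-occupied frame should fall, provided that clears the noise.

This score rests on example protein–RNA traces without measured error rates, so I must check it. I'll overlay calls on the waviest traces and look for opposing steps at both ends. I'll also request a nonbinding DNA control with 400 nM labeled MutS, and a titration, in which simple binding should change the association rate but not the lifetimes. I could miss low-FRET binding away from the mismatch, and I won't read distances from M.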